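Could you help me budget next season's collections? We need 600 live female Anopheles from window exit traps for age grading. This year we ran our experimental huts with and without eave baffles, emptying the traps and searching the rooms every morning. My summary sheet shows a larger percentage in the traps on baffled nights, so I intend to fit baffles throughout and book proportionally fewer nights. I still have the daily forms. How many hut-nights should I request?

Base the budget on mosquitoes per trap per night. The percentage trapped can climb about 20 points while the trap yields the same or less, simply because fewer are found in the room. Cutting nights on that basis could leave you short.

From the forms, calculate mean female Anopheles per hut-night in the trap (T), in the room (R) and in both, for each eave setting. Estimate the three baffled-to-open ratios with confidence intervals, allowing for hut, sleeper and date.

If R fell and T did not rise, you have no demonstrated saving. A smaller total would suggest that the baffles keep some mosquitoes out, although you did not measure entry. If T rose and the total held, the baffles may be steering escapees into the trap.

Request 600 divided by mean T hut-nights for your chosen setting, using the lower confidence limit of T for a cautious budget.

Evidence on baffles is limited and differs between labs, so a real gain remains possible. Run both settings early next season and check the yield before cancelling any nights.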